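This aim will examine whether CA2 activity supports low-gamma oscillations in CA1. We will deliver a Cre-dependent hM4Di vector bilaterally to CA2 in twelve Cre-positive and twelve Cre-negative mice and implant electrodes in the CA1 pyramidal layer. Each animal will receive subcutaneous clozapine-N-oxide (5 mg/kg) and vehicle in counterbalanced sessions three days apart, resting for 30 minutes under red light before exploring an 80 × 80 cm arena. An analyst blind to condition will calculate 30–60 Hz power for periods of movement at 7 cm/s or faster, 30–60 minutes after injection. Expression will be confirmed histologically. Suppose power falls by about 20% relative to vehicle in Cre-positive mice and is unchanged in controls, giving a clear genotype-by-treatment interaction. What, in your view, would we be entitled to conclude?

My first question is whether CNO, or clozapine formed from it, could lower gamma by itself. That is conceivable at 5 mg/kg, but the Cre-negative mice receive the same vector and dose and show no change. The interaction therefore ties the effect to Cre-dependent hM4Di expression.

I also wonder about movement. Gamma power varies with running speed, and if inhibiting CA2 slowed the mice, the Cre-negative group would not control for it. However, the analysis includes only movement at 7 cm/s or faster, so extra time spent resting cannot explain the result. What remains is a shift in speed above that threshold. Low gamma in CA1 depends fairly weakly on speed over the range typical of arena exploration, so a 20% loss would probably require a drastic change in locomotion, which I would not expect from inhibiting CA2. Comparing power within matched speed bins would confirm this from the existing tracking data, and I would expect the reduction to persist.

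With expression confirmed as confined to CA2, I think you would be entitled to conclude that CA2 activity supports CA1 low-gamma power during locomotion, since acute chemogenetic inhibition reduces it by about a fifth. That does not establish that CA2 generates the rhythm or acts through its direct projection to CA1, and because hM4Di inhibition is partial, 20% is not a measure of CA2's total contribution.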